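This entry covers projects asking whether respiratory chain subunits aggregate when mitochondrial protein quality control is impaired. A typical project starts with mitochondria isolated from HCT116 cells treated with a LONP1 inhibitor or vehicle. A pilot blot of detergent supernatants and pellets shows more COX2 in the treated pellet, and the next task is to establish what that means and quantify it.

Fractionate every lysate both with and without sonication before interpreting its pellet. Detergent alone can leave membrane proteins in easily dispersed material, so this comparison can reverse your conclusion.

1. Extract mitochondria at 1 mg/mL protein in buffered saline with protease inhibitors and 1.5% dodecyl maltoside for 30 minutes on ice. Matching concentrations keeps extraction comparable.
2. Set aside input and divide the remainder equally, so both treatments start from identical material.
3. **Sonicate one half now, in detergent, ahead of the spin.** Begin with eight 5-second pulses on ice, avoiding heat and foam, which can denature proteins. Later sonication in denaturant cannot change what has already pelleted.
4. Centrifuge both halves together at 20,000 × g for 15 minutes at 4°C. Retain the supernatants for quantification.
5. Rinse the pellets twice with PBS to remove carryover. Mix vigorously for an hour in buffered 8 M urea with 1% SDS, using the original lysate volume so that lanes are comparable.
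6. Blot equal volumes and compute pellet/(pellet + supernatant). Verify that the fractions add up to the input, and record total abundance separately, since it may drop.
7. Check the power, because instruments vary. A known aggregating protein, such as CLPX after LONP1 loss, should remain in treated pellets, while SOD2 and VDAC should be extracted. If unsure, add pulses until the COX2 share plateaus with these controls intact.
8. Compare treated with vehicle samples. An excess that withstands sonication supports aggregation. An excess that is released is detergent-insoluble but sonication-sensitive. The pilot alone establishes only poorer extractability.

Always report both halves. Released protein is not necessarily folded, as weak aggregates may disperse too. The supporting evidence is limited to a few proteins in cell lysates, so rely on your own controls and apply no fixed correction. Continue using gentle extraction for work on native complexes.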